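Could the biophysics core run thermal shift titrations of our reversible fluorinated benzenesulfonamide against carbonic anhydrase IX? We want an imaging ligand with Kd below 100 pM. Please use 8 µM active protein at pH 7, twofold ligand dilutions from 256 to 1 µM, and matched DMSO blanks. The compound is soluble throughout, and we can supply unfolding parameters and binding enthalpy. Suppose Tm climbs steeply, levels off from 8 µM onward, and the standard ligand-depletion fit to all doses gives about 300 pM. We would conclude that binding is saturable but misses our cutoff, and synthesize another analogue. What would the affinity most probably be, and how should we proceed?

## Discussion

The plateau begins at 8 µM, exactly where ligand equals protein, so the steep rise mainly reports stoichiometry. What bothers me is the flat region. For reversible binding at equilibrium, Tm should keep climbing after the sites are filled, because additional free ligand continues to favor the folded state. Going from 16 to 256 µM raises free ligand about thirtyfold and should add several degrees.

Insolubility could cap that rise, but the compound is soluble throughout. Matched blanks cover DMSO, and the active protein concentration is known. Covalent attachment would produce a plateau, but this ligand is reversible. Binding to unfolded protein could flatten the curve too, although it would be a coincidence for that to start precisely at one equivalent.

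Very slow dissociation fits better. If the complex does not release ligand on the timescale of the heating ramp, it unfolds at a temperature set by its own kinetic stability, and extra free ligand hardly matters. An equilibrium fit then has to accommodate high doses that lack the predicted extra shift, which pulls it toward weaker binding. Supplying accurate enthalpies cannot repair that mismatch.

Sulfonamides often associate with carbonic anhydrases at around a hundred thousand to a million per molar per second. At the upper rate, a residence time of several hours already implies a Kd of tens of picomolar. A complex that remains kinetically trapped even when hot could be considerably tighter.

I therefore think the true Kd is probably below 100 pM, perhaps low picomolar or tighter, though I am surer that 300 pM is unreliable than of any replacement value. I would hold off on another analogue and measure this compound's association and dissociation rates at the intended temperature, using a long competitor chase for dissociation, then judge the cutoff from their ratio.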